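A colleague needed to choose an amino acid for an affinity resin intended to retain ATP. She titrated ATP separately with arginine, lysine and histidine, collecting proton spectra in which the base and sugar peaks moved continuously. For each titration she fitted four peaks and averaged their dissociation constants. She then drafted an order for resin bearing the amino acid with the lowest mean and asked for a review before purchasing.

Averaging separate fits is common, but it gives a barely moving peak the same weight as a well-defined curve. Small or nearly linear shifts often yield extreme constants, so one poor probe could be choosing the resin. She should reanalyze as follows.

1. Follow all resolved, nonexchanging ATP protons, noting that the phosphates have no such probe of their own.
2. Diagnose each with δ = δ₀ + Δδmax·f, where f = L/(Kd + L) for excess amino acid at concentration L. If Kd approaches the ATP concentration P, use f = [S − √(S² − 4PL)]/(2P), with S = P + L + Kd.
3. Examine saturation, since straight lines cannot be ranked. Rule out pH changes, metal binding and reference drift before believing an early plateau or an outlier.
4. Expose unstable fits by refitting several hundred times with varied starting values and one random point removed. This understates uncertainty, so obtain confidence intervals from replicates or a bootstrap.
5. Replace each mean with one Kd fitted jointly to the protons, provided they agree or only small or nearly linear shifts dissent. This is the main repair, because it lets the larger shifts dominate. Show the individual values too. If large, saturating shifts conflict, report separate apparent constants. The warning signs are intervals for log Kd differences that exclude zero, or systematic residuals in those curves under the joint fit.
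6. Rank about 10,000 draws from the bootstrap distributions and tabulate how often each candidate takes each place.
7. Redo the ranking without each proton in turn. If the leader changes, call the result probe-dependent and identify the proton responsible.

Only a lead that survives should guide the purchase. Even then, she should confirm it with a different binding measurement, because evidence for amino acid–nucleotide systems is thin and pooling has not been validated there.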